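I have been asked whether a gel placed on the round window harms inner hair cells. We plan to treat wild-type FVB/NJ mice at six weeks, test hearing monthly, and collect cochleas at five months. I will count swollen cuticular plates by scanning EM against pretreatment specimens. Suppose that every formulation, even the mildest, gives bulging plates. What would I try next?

Before diluting anything, I should ask what my count recognises. It sees a contour and knows nothing of the material underneath. A count like that collects everything with the right profile, whatever produced it. Plant virologists meet this with particles built from two fused shells: separate shells, probably tethered by DNA, make a similar pair and inflate the tally of correct assembly until someone inspects the junction.

Is there a harmless way to make my bulge? In this strain there is, although the evidence comes from one colony and the cause is unknown. Normal plates can enlarge and grow a small knob by about four months, with hearing still good. Against six-week specimens, I would blame that on the gel and perhaps discard a safe formulation.

So my next step is untreated and sham-operated FVB/NJ mice at five months, imaged at the same cochlear position and angle. I will set the criteria on the untreated animals, recording apical area and knobs separately. Doubtful bulges will need radial sections for transmission EM. A uniformly dense plate is normal even if it overhangs a neighbour, and I will call damage where it is broken up or displaced to the cell border.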